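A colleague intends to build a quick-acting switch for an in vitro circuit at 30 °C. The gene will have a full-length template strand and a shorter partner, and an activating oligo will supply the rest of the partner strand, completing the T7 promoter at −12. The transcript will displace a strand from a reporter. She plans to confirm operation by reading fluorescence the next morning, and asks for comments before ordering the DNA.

The strands should be swapped before this order goes in. As drawn, the activated promoter has its nick in the non-template strand. That layout works, but it transcribes more slowly and makes less RNA than one nicked in the template strand, and the reporter will take about twice as long to respond. Keeping the template whole seems prudent, yet here it costs speed.

She should make the non-template strand full length, shorten the template strand at its upstream end, and use an equimolar activator that restores the missing portion up to −12.

The overnight reading also needs replacing. Both layouts may have saturated the reporter by morning, so the slow one would pass unnoticed. She should collect time courses for both, with her own transcript and a single enzyme batch, alongside an intact promoter and samples without activator. Onset delay and half-time are the numbers to compare. If they turn out alike, she can adjust speed through gene concentration.

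I recommend the template-nicked version, keeping her original only for comparison or for a deliberate delay.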